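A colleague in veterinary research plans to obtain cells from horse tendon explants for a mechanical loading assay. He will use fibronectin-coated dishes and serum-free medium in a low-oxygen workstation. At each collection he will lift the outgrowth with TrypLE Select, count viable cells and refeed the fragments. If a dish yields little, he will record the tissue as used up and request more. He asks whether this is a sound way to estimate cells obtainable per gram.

The counting is sound, but the rule for discarding tissue needs changing. A poor collection shows that few cells were on the plastic. It does not show that none were leaving the tendon, and treating the two as the same could make his estimate too low.

The distinction matters in human atrial explants cultured on fibronectin without serum in an isolator. Their first enzymatic harvest is normal, after which outgrowth becomes sparse or clumped and yields fall severely. Cells can continue to emerge, then seem to lose their footing and withdraw into the fragment. A new application of fibronectin gives a robust second harvest. Removal of the coating by the enzyme is the probable explanation.

That result belongs to human heart tissue, and for horse tendon the treatment is a candidate to check. He can start as planned and keep simple refeeding if repeat yields stay good. If they decline, especially with aggregates or bare plastic in view, he should suspect adhesion before writing off the fragments and proceed as follows.

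He should distribute the next tendon specimen equally among replicate dishes and grow them alike through the first harvest. Once those cells are collected, he should recoat half the dishes with 10 µg/mL fibronectin in saline for 30 minutes, however well the first cells adhered. He should then swap that solution for complete serum-free medium and leave the explants to grow. The other half should simply be refed. After an identical interval, he should harvest all the dishes and compare their viable counts.

The refed dishes matter because a good yield from recoated dishes alone might only mean that this horse supplied better tissue. Splitting one specimen lets him see what the fresh coating contributes.

The review recommends going ahead with this check written into the plan. If recoating raises the second yield, he should adopt it and calculate cells per gram from the recoated cultures.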